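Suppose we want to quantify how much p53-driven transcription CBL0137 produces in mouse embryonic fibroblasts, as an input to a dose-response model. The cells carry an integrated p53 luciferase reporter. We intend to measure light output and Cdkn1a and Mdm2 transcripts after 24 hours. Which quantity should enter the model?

Write each background-corrected signal, per cell, as baseline B, plus induction requiring p53, P, plus induction not requiring it, N. In wild-type cells, treated minus vehicle gives ΔWT = P + N.

The usual reading assumes that N is zero. In human cells, however, CBL0137 raises both the reporter and endogenous targets without p53, plausibly by removing nucleosomes at promoters with paused polymerase. Adding qPCR therefore supplies another equation with two more unknowns. Mouse cells need not match human ones, and laboratories disagree in their findings, so N must be measured.

Matched, verified p53-null cells have P = 0, giving ΔKO = N. If the contributions add, P = ΔWT − ΔKO.

Fold induction, 1 + Δ/B, cannot replace these differences. Knockout can reduce reporter B more than 500-fold, making a small increase look enormous. Report both quantities.

Accordingly, expose both genotypes for 24 hours to vehicle, closely stepped CBL0137 doses around 1 μM, and etoposide, which should induce only the wild type. Once that control passes, enter ΔWT − ΔKO as the estimated p53 term and model ΔKO separately.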